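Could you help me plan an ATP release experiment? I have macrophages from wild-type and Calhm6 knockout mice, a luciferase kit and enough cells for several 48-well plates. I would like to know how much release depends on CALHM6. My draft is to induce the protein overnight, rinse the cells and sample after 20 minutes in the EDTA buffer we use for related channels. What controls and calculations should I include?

Change the collection step first, since your draft is likely to give a false negative. A short spell without calcium works for CALHM1, whereas CALHM6 yields no detectable release that way, even when strongly induced. It is mostly intracellular and probably needs recruiting to the surface. You should therefore collect ATP over hours, while the cells are being activated.

1. Seed about 150,000 resting macrophages per well. Keep the genotypes equally dense, as contact between cells may matter. Skip the overnight induction, because CALHM6 appears within two hours of stimulation.
2. Use your usual culture medium, with its normal calcium and magnesium and no chelator.
3. Give the test wells 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 at the same time. The inhibitor must be there from the start to protect ATP as it slowly emerges.
4. Give control wells of each genotype ARL 67156 alone.
5. Incubate for three hours at 37°C. Do not rinse or refeed, or you will throw away your signal.
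6. Read the supernatants by luciferase against nanomolar ATP standards made in the same medium.
7. Measure LDH, because a little lysis can imitate release. Also check how much of an ATP spike survives three hours, particularly if you use serum.
8. Calculate dependent release as (stimulated wild type − control wild type) − (stimulated knockout − control knockout).

Your assay needs to resolve a difference on the order of ten nanomolar, although volume and cell number will shift this. These conditions rest on little evidence and may not be optimal, so repeat with independent preparations and try times on either side of three hours. A positive result shows dependence on CALHM6, but it leaves open what triggers the channel and whether ATP travels through its pore.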